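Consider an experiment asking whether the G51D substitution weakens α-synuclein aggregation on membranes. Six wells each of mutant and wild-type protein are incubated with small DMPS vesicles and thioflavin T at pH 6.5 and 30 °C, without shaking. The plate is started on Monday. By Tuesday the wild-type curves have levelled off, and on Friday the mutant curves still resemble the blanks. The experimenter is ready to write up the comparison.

Friday is too early to judge. G51D can remain at baseline for roughly 200 h, then climb to 50 or more times the wild-type signal. Record for at least 400 h, with provision for 600 h. Set the gain so that wild type uses under 1% of the range, restarting if necessary, or the late rise may saturate. Because structure evolves even during flat stretches, take an initial circular dichroism spectrum, then spectra and electron micrographs every 200 h. These timings have limited support, so extend the run if any trace is still climbing.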